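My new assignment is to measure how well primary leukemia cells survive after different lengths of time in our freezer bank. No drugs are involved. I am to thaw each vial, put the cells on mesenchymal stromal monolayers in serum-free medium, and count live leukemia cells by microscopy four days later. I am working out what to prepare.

Adding these cells in fresh medium could detach the stroma, and I might mistake uncountable clumps for storage damage. I will condition serum-free medium on separate stromal dishes for three days, centrifuge it, and immediately suspend every sample in the undiluted supernatant. Adding half the volume already in each well gives one third conditioned medium. I will inspect the layers and repeat badly detached cultures. Evidence for this precaution is thin and comes from drug screens, so I will check that day-four survival matches between the two media wherever layers remain intact.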